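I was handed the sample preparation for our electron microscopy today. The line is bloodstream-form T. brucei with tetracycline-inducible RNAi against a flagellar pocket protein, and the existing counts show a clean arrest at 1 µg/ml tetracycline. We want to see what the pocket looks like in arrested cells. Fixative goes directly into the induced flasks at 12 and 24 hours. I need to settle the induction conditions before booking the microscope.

Does the dose need rethinking? It would if I were removing inducer to see whether the cells recover, because carryover could extend the knockdown. For that I would titrate doxycycline around 300 pg/ml and use the least that arrests fully, since low-dose tetracycline is reportedly less consistent. But these cells are fixed while still induced, and nothing depends on the RNAi switching off. I only need strong knockdown up to fixation. I'll use our normal 1 µg/ml tetracycline and fix an uninduced flask alongside each time point.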